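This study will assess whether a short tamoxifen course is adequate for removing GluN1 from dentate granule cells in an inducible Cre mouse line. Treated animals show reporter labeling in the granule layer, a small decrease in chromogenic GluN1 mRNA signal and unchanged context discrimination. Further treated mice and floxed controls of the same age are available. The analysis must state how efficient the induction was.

Efficiency will be the fraction of granule cells lacking synaptic NMDA currents, because nonlinear staining and preserved behavior can conceal extensive mosaic deletion, perhaps half on limited evidence. We will record spontaneous events near −77 mV with no magnesium, 15 µM glycine and GABA receptor blockade. Cells showing only fast events eliminated by 20 µM NBQX will be negative. Cells with persisting slow events abolished by 50 µM D-AP5 will be positive, as controls must be. We will report animal numbers and an exact binomial interval, allowing for clustering.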